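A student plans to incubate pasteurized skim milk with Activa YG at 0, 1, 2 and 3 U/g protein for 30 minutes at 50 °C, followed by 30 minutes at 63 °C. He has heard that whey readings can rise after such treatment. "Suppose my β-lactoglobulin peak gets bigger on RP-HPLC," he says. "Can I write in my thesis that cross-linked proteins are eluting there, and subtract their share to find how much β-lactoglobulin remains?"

1. What should he expect to happen to the whey proteins?

Under these conditions, their major monomer bands weaken with increasing dose on non-reducing SDS-PAGE, even though their HPLC peaks can enlarge. The preparation causes the weakening, and the 63 °C step alone contributes almost nothing.

2. Can he state his explanation or base a correction on it?

He can offer it as likely, but he cannot state it as fact or subtract anything on that basis. Co-elution of cross-linked protein is unproven, and other ingredients of Activa YG could be responsible. Before attributing either change to cross-linking, he needs HPLC and gel results for milk given an equal dose of previously inactivated enzyme. He also needs a reducing gel, because disulfide aggregation can weaken bands on a non-reducing one.

3. What should his thesis rely on?

He should run the treated samples beside the identically heated zero-dose milk on a non-reducing 4–20% gel with milk protein standards. He should then describe monomer loss qualitatively from those bands, trying calibrated densitometry first if he needs a percentage.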